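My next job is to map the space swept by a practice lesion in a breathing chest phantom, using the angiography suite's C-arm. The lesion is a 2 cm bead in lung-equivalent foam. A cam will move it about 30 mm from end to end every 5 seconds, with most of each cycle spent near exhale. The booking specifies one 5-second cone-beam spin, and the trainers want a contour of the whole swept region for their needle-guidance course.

A cone-beam volume is built from projections collected one after another as the arm turns. My spin would cover a single breath, and on any scanner that can under-represent positions occupied only briefly. On a radiotherapy imager, a similar phantom's envelope can collapse to barely more than the bead. Too few views of the inhale end are the probable cause. I do not know where that would begin on our C-arm, so I cannot assume that I would lose just a faint tip.

I therefore need an acquisition of about 60 seconds with the cam running unchanged. If the arm cannot turn that slowly, I will book a 4DCT and use its maximum intensity projection.

I will align the images on the phantom body and measure each contour against the known path. The bead's diameter plus its travel gives about 50 mm, so an outline near 20 mm would mean that the motion had been missed.

The trainers will get the slow-scan or 4DCT contour, once I have confirmed that it spans that path.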